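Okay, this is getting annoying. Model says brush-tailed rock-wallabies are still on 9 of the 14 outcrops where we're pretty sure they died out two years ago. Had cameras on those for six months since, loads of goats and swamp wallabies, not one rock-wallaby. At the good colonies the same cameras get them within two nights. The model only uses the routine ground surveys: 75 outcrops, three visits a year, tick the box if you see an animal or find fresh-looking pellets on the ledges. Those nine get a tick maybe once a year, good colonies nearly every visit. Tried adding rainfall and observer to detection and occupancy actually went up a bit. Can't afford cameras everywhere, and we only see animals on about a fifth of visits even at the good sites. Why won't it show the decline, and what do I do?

Those nine ticks are almost certainly false positives, and I'd believe the cameras. A standard occupancy model assumes you can miss animals but never wrongly record them, so one tick makes an outcrop occupied for that year, whether it was a clear sighting or a doubtful pellet. Rainfall and observer just give it more ways to explain the blanks as misses, which can push occupancy up.

The likely sources are these:

- Swamp wallaby pellets, or possibly goat, are being misidentified. Collect whatever would earn a tick at the nine, plus some from good colonies as controls, and send them for DNA species identification. Use clean gloves and keep each sample separate and dry.
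- Old rock-wallaby pellets still look fresh, as they can on sheltered ledges. Clear about ten marked plots per outcrop and count only new deposits next visit. Empty plots alongside continuing ticks would point to this.
- An occasional disperser is passing through. That's unlikely across nine outcrops, but new pellets confirmed by DNA would justify putting a camera back.

Refit with a false-positive model that gives sightings and pellets their own true and false detection rates. Grade each record too, because confirmed outcrops let the model tell those rates apart. Clear sightings, photos and new DNA-confirmed pellets on cleared plots are certain. Other pellets and glimpses that could be swamp wallabies are uncertain. Be strict, as the model assumes certain records are never wrong.

In R, occuFP in unmarked handles single seasons, while a multi-season version in JAGS or NIMBLE will estimate extinction directly. Include the cameras as another method, blanks and all, because they help pin down the false rates. Start or constrain those rates below true detection so the model doesn't swap them.

Clear sightings on a fifth of visits are still useful, giving about a 49% chance of confirming a good colony in one year and 74% in two. See whether old notebooks distinguish sightings from pellets, and give them separate boxes, each with a grade, from now on. If they don't, treat all old ticks as uncertain.

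For a quick check today, rerun with outcrop-years containing only one tick set to blank, unless that tick was certain. The decline should appear, although that rule could also discard small colonies. Then rotate your existing cameras through the other pellet-only outcrops for two weeks each.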